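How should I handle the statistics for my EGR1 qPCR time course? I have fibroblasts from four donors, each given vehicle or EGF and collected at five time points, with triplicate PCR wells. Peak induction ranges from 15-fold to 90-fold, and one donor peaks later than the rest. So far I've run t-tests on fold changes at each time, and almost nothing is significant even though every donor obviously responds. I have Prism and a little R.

Analyze ΔCt values with a two-way repeated measures ANOVA. Your t-tests are probably failing because fold changes are skewed, so the spread from 15 to 90 swamps the effect. On the log2 scale, those same responses are about 3.9 and 6.5 cycles, both far from zero.

Average the triplicate Cts, then subtract EGR1 Ct from reference gene Ct so that higher means more expression. Your n is four donors. Check that the reference stays steady with EGF, and keep the actual vehicle values, since setting them all to 1 erases their variance.

In Prism, make a Grouped table with times as rows, vehicle and EGF as data sets, and one subcolumn per donor. Specify matching on both factors and use the Geisser-Greenhouse correction. The treatment effect tests whether EGF changes expression overall, and the interaction tests whether that effect varies with time. If values are missing, use the mixed-effects option. Add Šídák comparisons at each time only if you need them, as they'll have little power. A similar model in R, using lmerTest with time as a factor, is lmer(y ~ treatment*time + (1|donor) + (1|donor:treatment) + (1|donor:time)), but Prism is enough.

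Keep the late donor. Because shifted timing inflates the variance at individual times, a good alternative is to calculate each donor's area under the log2 fold change curve and test those four values against zero with a one-sample t-test. That is the better choice if your claim is simply that EGF induces EGR1. Choose your primary analysis before running either, and report peak height and timing descriptively, since picking the maximum biases a test. Avoid the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

For the figure, plot each donor's log2 fold change as its own line. In the text, give the geometric mean induction and 95% confidence interval, calculated on the log scale and converted back.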